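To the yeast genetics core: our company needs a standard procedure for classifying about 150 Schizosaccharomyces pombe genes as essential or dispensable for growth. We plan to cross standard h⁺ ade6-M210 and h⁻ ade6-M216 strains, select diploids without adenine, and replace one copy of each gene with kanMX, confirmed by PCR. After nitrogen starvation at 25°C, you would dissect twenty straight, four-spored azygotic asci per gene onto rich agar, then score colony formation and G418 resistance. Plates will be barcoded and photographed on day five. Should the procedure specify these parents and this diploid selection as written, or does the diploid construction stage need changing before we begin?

The assumption carrying most weight is that a colony growing without adenine is a diploid and will still be one when you transform it. The strongest case against this is that fission yeast normally goes straight from mating into meiosis, and h⁺/h⁻ diploids sporulate readily as nutrients run down. If the deletion went into a haploid descendant, disruptions of essential genes would be lost and the surviving transformants could mislead you.

Your design deals with that well. M210 and M216 complement within a diploid, whereas their haploid progeny need adenine, and recombination between the two alleles only rarely produces a prototroph. More decisively, the readout requires straight, four-spored azygotic asci followed by segregation of G418 resistance. A stray haploid would fail to supply those, so it would cost a transformant without producing a false classification. A nonsporulating diploid, arising through homozygosis at the mating locus, would expose itself in the same way.

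Could the parents themselves kill spores and mimic essentiality? Meiotic drivers and chromosome rearrangements do that in crosses between divergent isolates, but standard laboratory strains share a common background. An unrelated recessive lethal acquired during transformation would usually segregate independently of kanMX, leaving resistant survivors. Twenty tetrads comfortably distinguish that pattern from two viable, sensitive spores per ascus.

Finally, every spore will inherit an ade6 mutation, so strictly you are measuring essentiality in an adenine auxotroph. Ordinary supplemented rich agar supplies the requirement, and the two alleles appear in resistant and sensitive spores alike. An occasional interaction with purine metabolism is conceivable, but any classification belongs to a stated background and medium, and this gives no reason to rebuild the strain for a general survey.

Specify these parents and the adenine-free diploid selection as written. I am confident that the construction stage is suitable for classifying your 150 genes, and it needs no change before you begin.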